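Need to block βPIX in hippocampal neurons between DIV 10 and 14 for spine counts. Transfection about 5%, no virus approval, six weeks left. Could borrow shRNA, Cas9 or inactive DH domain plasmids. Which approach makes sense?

I'd use the shRNA. A 5% transfection rate suits spine counting because you get isolated, traceable neurons, and four days is usually enough for useful knockdown. Cas9 is slower and gives variable editing between cells, so it fits your window poorly.

I'd skip the inactive DH domain. It may not block the endogenous protein, and could even raise Cdc42 activity by displacing βPIX and other GEFs from myosin II, which binds and inhibits their DH domains. Evidence for this is mixed, so if you need the fragment as a fallback, first check its effect in your neurons with Cdc42 and Rac1 biosensors against a tag-only control. Full-length inactive βPIX has its own problem, as it can sequester GIT and PAK.

- Borrow two validated hairpins if possible, plus a non-targeting control in the same backbone. Check that they match your species and cover the neuronal βPIX isoforms.
- Transfect at DIV 9 to 10, allowing two to three days for the protein to fall. For a 24-well coverslip, start with about 1 µg of total DNA and 1 to 2 µl of Lipofectamine 2000, and return the cells to saved conditioned medium after one to two hours. If the vector has no bright marker, use three parts shRNA to one part GFP plasmid.
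- Include a rescue with shRNA-resistant βPIX if you can get it, since hairpins can cause off-target spine loss. A resistant, full-length, DH-inactive version would also test whether exchange activity matters.
- Check knockdown by immunostaining, comparing GFP-positive cells with their neighbours, because a blot won't show it at 5%. If the antibody stains poorly, test the hairpins against tagged βPIX in HEK293T cells.
- Fix at DIV 14 in 4% paraformaldehyde with 4% sucrose. Count blind from confocal stacks of secondary dendrites, aiming for 10 to 15 neurons per condition in each of three independent cultures.

Start plating now and set up a culture every week, without waiting for the first result. Three or four cultures will then be fixed by the end of week five, leaving a week to finish the analysis. If knockdown is weak in the first, move transfection to DIV 7 to 8 in later ones, accepting that depletion will begin a little earlier.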